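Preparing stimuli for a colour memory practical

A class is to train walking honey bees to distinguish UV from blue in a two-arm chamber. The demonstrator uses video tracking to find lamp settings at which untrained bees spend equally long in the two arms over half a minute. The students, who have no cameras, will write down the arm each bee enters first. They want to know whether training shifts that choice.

The lamps were balanced on time, yet the students will score entry. Because bees tend to linger in UV, equal time usually means dimming it until it loses the first choice, perhaps by two to one. That margin may vary between chambers, so the demonstrator should count first entries in the videos and plot occupancy each second, watching for crossing curves. The lamps should then be reset by fitting the proportion entering UV first against log intensity ratio and taking the 0.5 point. Since this alternative is untested, it needs confirming with fresh bees.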